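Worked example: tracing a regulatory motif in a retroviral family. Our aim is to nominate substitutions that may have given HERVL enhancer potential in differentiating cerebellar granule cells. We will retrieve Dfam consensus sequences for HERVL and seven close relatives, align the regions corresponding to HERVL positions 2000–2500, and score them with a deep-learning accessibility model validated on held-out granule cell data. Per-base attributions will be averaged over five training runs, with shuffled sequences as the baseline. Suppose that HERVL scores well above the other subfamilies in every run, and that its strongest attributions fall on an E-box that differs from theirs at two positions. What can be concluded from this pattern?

Agreement across five runs makes a training accident unlikely, and the attributions tie HERVL's high score to a specific motif. Could the two differences be errors in the consensus? Each consensus pools many copies, so their independent mutations largely cancel. Errors concentrate at poorly covered or rapidly mutating sites, and nothing here suggests either. For nominating candidates, consensus sequences are appropriate. E-boxes also bind bHLH factors such as ATOH1 and NEUROD1, which drive granule cell development.

The two substitutions are therefore good candidates for having given HERVL enhancer potential by creating or strengthening an E-box. They are the changes to swap between subfamilies, first in the model and then in reporter assays.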